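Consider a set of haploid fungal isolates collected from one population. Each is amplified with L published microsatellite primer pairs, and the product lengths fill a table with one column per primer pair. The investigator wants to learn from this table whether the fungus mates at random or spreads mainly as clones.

A column records whatever lies between two primers, so two columns can describe the same DNA. In the *Lecanosticta acicola* assembly, MD1 encloses MD11 and MD6 overlaps MD10, reducing ten columns to at most eight independent loci.

For every pair of isolates, score distance at each marker as 0 for matching alleles and 1 otherwise. Summing over marker pairs, these distances give

r̄d = Σcov(j,k) / Σ√(var(j) × var(k)).

Suppose every variance equals v. The denominator becomes vL(L−1)/2. Under random mating, unlinked pairs have covariance near zero, but each perfectly redundant pair has covariance v. With m such pairs,

r̄d ≈ m / [L(L−1)/2].

Two pairs among ten give about 0.04. Permutation shuffles columns separately, so its distribution centres on zero and narrows with more isolates. Clone correction deletes rows, leaving the redundant columns.

The remedy is therefore to make m zero. Map the primers, retain one marker per overlapping or adjacent group, redefine genotypes, clone-correct, and test with 999 permutations. Real inflation may be smaller than derived, so compare pruned and unpruned results.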